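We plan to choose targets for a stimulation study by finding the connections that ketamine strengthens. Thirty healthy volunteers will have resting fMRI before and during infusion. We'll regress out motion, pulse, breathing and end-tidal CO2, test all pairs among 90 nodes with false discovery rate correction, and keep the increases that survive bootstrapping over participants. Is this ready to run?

Most readers will worry about thousands of tests, but your correction covers that. I would hold off because every bootstrap sample inherits the same clean-up. Resampling cannot reveal uncertainty from a choice that it never varies, so a shortlist can look much firmer than it is. People sizing long DNA repeats meet this too: remeasuring one amplified product tests only the instrument, while a fresh amplification can move the peaks.

Your cleaned dataset is that single product. Ketamine alters physiology and probably adds spatially patterned artefacts that survive regression and resemble stronger coupling. You could end up stimulating connections that another pipeline would never select.

With this drug, even the prevailing direction can reverse. Physiological or tissue regression gives mostly node-to-node increases, whereas removing noise by spatial independent component analysis (ICA) gives mostly decreases. Good recordings are therefore not enough.

Run ICA on each run and inspect its noise labels in both drug states. Regress those components out together with 24 motion terms and your recordings. Repeat with recordings alone, tissue signals alone and ICA alone, always keeping motion. Then add phase-randomised copies of the ICA and physiological regressors to the tissue model. If these reproduce the ICA result, suspect signal loss from regressor count. Shortlist only connections that agree across pipelines, and expect few increases to qualify.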